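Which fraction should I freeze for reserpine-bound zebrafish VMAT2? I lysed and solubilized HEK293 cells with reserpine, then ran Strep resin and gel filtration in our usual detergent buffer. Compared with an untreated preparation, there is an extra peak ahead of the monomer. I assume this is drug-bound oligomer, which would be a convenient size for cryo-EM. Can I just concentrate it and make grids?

Add reserpine again first: 100 µM, exceeding the protein concentration, on ice for two hours. Although called nearly irreversible, it can be missing after drug-free purification, and purified VMAT2 can bind it with no proton gradient. Your extra peak might be transporter stuck to a host complex, so it does not prove "bound" or "oligomer." Run a gel and search mass spectra against human proteins too. Reports are few and mixed across labs, so also freeze an aliquot without the top-up and compare pocket density.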